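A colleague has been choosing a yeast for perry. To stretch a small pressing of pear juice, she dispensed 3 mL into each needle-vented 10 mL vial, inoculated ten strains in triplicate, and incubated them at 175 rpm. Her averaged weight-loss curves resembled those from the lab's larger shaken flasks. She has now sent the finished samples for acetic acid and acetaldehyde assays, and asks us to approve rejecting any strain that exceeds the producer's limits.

A quick cut on those assays could discard good yeasts for faults created by the vial. With grape must, a shaken 3 mL fill yields far more of both compounds than normal wine holds, probably because so little liquid takes up so much oxygen. Mean CO2 curves nevertheless agree with larger shaken vessels, so her flask comparison cannot validate the chemistry.

She should rerun with 5 mL per vial and no agitation, the best-replicating option among those tested. Merely raising the volume is insufficient, because shaken 5 mL vials remain noisier and tend to give flatteringly low acetic acid.

The evidence is narrow, other groups report varied outcomes, and pear juice needs its own check. She should start with about four strains and six replicates per condition. For each trait, she should compute 100 × standard deviation / mean within strains and average the results. Summing those averages separately for kinetics and metabolites identifies the condition with least scatter. She can then screen all ten strains under it, applying the producer's limits once sugar is below 1.5 g/L.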